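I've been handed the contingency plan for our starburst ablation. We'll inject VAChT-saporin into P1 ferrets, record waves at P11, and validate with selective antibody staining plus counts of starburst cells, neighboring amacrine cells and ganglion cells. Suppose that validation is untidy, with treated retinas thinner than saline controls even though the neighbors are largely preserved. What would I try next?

Every count on that list sits close to the target. I'd be trusting the antibody to vouch for everything farther away, yet it only tells me about binding in dead tissue. Which developing cells take up a toxin, and which tolerate it, are separate questions.

Adding a photoreceptor stain wouldn't be enough. In neonatal ferrets, photoreceptors can look fine and most ganglion cells can remain while this immunotoxin depletes horizontal cells as deeply as starburst cells. That is unexplained and may not hold for our conjugate. Thinning wouldn't prove it either, but without looking I might pin the waves on one of two missing populations.

So my next step would be a census across all layers. I'd cut P11 vertical sections at matched eccentricity and run ChAT, calretinin and Brn3a, with DAPI for thickness. Horizontal cells get their own column, identified by shape and their place at the outer rim of the inner nuclear layer. I'd compare each class's fractional loss per millimeter with the target's, treating each animal as one replicate, and use calbindin as a second marker. If horizontal cells really are depleted, I'll ascribe the wave changes to the treatment and propose a more selective test.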